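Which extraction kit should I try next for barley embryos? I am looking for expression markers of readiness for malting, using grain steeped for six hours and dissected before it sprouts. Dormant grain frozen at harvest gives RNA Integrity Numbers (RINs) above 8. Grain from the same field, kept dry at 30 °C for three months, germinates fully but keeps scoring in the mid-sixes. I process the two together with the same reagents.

This pattern can arise before extraction begins. Warm, dry afterripening can cost fully germinable seeds about two RIN units, possibly through RNA damage, and brief steeping need not reverse it. Your intact controls suggest that another kit will not help. The size is uncertain for barley, so confirm it across independent replicates. If it holds, arrange to submit samples near 6 and use the same degradation-tolerant library preparation for both lots. Report the gap as a treatment effect confounded with dormancy, remembering that statistically removing RIN could also remove real markers.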